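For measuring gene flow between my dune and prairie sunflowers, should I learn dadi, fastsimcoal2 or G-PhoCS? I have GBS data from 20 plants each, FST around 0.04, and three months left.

Learn dadi. Two populations of 20 plants suit a frequency spectrum well, and it fits quickly enough to compare models within three months. An FST of 0.04 could reflect a recent split or ongoing gene flow, so that comparison is the main job.

1. Filter out likely paralogs by excess depth and heterozygosity, but apply no minor allele cutoff, since rare variants carry much of the signal. Remove known inversions, which can dominate differentiation between sunflower ecotypes.
2. Build a folded spectrum with easySFS, projecting to roughly 24 to 30 chromosomes per population to accommodate missing data.
3. Fit no migration, symmetric migration, asymmetric migration and secondary contact, allowing a dune size change. Use 30 to 50 starts each, and check that the best few agree.
4. Bootstrap about 100 times over genomic blocks, and use the Godambe corrections for intervals and likelihood ratio tests, since linked SNPs overstate confidence.

Note that m12 in dadi means migration into population 1 from population 2. Aim to finish fitting by week eight, and if direction remains unresolved, report the symmetric rate.

Choose fastsimcoal2 instead if you expect to add several populations or a labmate has working scripts. G-PhoCS is slow and poorly suited to such shallow divergence. Above roughly one migrant per generation, which is plausible at your FST, its migration estimates can change size and direction between runs.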